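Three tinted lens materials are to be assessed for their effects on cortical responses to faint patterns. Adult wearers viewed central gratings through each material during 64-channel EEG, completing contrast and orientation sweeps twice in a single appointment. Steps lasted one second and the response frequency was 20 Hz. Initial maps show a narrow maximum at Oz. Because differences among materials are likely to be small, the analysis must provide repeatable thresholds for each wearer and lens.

The primary reference will be the mean of Oz, O1, O2, POz and Iz, subtracted from all channels after faulty ones are repaired. This approximates a Laplacian at Oz. It sacrifices some amplitude to cancel background common to the occipital electrodes, a trade that can raise z-scores and stabilize thresholds. Whole-head averaging would retain most of that background and could introduce distant muscle activity.

Trials will be averaged by step before Fourier transformation. We will calculate z = (A − M)/SD, where A is the 20 Hz amplitude and M and SD describe the twelve bins lying 2–7 Hz away. One electrode per wearer and condition will be chosen by mean z across the more visible half. The cluster's waveforms will not be pooled, as they cancel exactly. In descending stimulus order, threshold is the final nonsignificant step following at least three values above 2.33 among the preceding four.

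Because the benefit is unconfirmed for lens testing, we will rerun everything with the whole-head average and bootstrap wearers for differences in z, failure counts and ICC(3,1). Claims about perceived visibility will require separate behavioral validation.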